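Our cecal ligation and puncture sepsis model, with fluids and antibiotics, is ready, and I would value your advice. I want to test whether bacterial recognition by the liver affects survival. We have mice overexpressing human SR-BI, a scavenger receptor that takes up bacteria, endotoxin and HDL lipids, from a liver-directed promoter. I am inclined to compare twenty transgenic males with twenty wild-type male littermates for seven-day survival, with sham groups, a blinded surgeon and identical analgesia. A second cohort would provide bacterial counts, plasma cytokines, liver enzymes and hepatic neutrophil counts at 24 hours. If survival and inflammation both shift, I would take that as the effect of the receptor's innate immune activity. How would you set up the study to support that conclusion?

Twenty mice per group can reveal a large survival effect. Near 50% survival, the standard error of the difference is about 16 percentage points, so you would reliably detect a shift of 40 to 45 points. That limits a negative result but would not undermine a positive one. Variation in ligation adds noise, though with littermates and a blinded surgeon it should not favour either genotype.

The receptor's other cargo matters more. Mice carry most of their plasma cholesterol in HDL, roughly 60 mg/dL, and hepatic SR-BI is its main exit route. If overexpression raises clearance fivefold with production unchanged, that falls to about 12 mg/dL before you operate. HDL binds and neutralizes endotoxin, so your transgenics could enter sepsis with a fifth of that buffer.

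HDL also supplies the adrenals with cholesterol for corticosterone. A stressed level of 500 ng/mL, distributed through about 25 mL with a twenty-minute half-life, requires around 25 micrograms an hour, or 0.6 mg a day. A millilitre of normal plasma holds about 0.6 mg of HDL cholesterol, against perhaps 0.1 mg in your transgenics. That pool turns over and the adrenals can make some cholesterol, but demand is large enough that supply could fall short. A weak corticosterone response could then alter cytokines, neutrophils, liver injury and survival without any change in bacterial recognition. Shams would not expose this, because they face much less stress.

I think it likely that HDL will be substantially depleted, and plausible that this alone would shift survival, so I would make two additions. First, measure HDL and corticosterone in both genotypes at baseline and about six hours after puncture in a small pilot. Second, if they differ, include a comparison that equalizes them, using wild types with similarly lowered HDL and matched corticosterone replacement. Attribute the effect to innate immune activity only if it persists there. Otherwise, your conclusion should stop at an effect of hepatic SR-BI overexpression.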